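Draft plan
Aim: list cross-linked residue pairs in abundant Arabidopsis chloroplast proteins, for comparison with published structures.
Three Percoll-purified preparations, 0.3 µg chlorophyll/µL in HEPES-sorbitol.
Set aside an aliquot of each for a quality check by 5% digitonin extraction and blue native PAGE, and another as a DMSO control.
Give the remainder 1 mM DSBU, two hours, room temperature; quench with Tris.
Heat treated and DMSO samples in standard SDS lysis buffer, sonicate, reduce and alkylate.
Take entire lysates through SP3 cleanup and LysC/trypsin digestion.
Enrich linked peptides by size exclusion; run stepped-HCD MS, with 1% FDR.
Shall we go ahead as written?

DSBU workflows are simplest on soluble proteins in amine-free buffer, where the reagent reaches its targets and everything linked can be digested. Chloroplasts add envelopes and densely packed thylakoids, so what matters is whether those conditions survive.

The chemistry should carry over. HEPES-sorbitol contains no competing primary amines, DSBU is uncharged and can cross membranes, and Tris arrives only at the quench. Labelling may be uneven between compartments, but you want a list of pairs from abundant proteins, which does not require complete coverage.

Recovery is where membranes could cause trouble. Digitonin extraction relies on complexes being free to separate, and cross-linked thylakoids may resist it, leaving the linked material in a discarded pellet. However, your digitonin aliquot is set aside before DSBU is added, so it is ordinary untreated material. The cross-linked samples get hot SDS and sonication, and the entire lysate goes into SP3, so there is no clarification step at which large linked assemblies would be thrown away. SP3 also tolerates SDS, and its organic washes remove much of the pigment and lipid before digestion.

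Two hours at room temperature could allow some organelles to deteriorate, but much of the reaction happens early, as the NHS esters are consumed and hydrolysed, and you are not trying to capture a fleeting physiological state. Modified lysines will block some cleavages, which is normal for this chemistry, and size exclusion takes advantage of the larger linked peptides. Stepped HCD suits DSBU because it yields both the linker's signature fragments and peptide sequence ions, helping to keep the search manageable in a complex sample. The DMSO control and 1% FDR address spurious assignments, while three preparations will show which pairs recur.

Each step is being used on material it can handle, and the design matches the aim. Go ahead as written.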